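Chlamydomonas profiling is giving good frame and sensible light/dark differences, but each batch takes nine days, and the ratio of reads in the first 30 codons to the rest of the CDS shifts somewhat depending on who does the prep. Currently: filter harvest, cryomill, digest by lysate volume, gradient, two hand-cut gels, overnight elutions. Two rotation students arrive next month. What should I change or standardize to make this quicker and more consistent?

I'd standardize harvest and digestion first, then replace the gradient with a cushion and drop the overnight elutions. Your frame and biology suggest the prep is sound, and about five days is realistic.

1. Fix the harvest, the likeliest source of your 5′ variation, because ribosomes keep initiating or run off during handling. Use the same culture density, volume and time in the light cycle. Filter under the growth lighting, or safelight for dark samples, and freeze within a recorded time, ideally under 60 seconds.
2. Keep drug exposure identical. Avoid cycloheximide pretreatment, which piles up ribosomes near starts. Use 100 µg/mL in cold lysis buffer, plus the same of chloramphenicol for chloroplast ribosomes, and fix the milling and thawing times.
3. Digest by RNA amount. Measure with a fluorescent RNA assay, dilute to one concentration, and hold enzyme lot, time and temperature constant. Titrate once at half, equal to and double your typical dose, since RNase I units differ between suppliers.
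4. Pellet through 1 M sucrose, for example for an hour at 100,000 rpm in a TLA-110. S-400 spin columns are quicker and easier for beginners, though they can carry more contamination. Keep gradients for troubleshooting.
5. Retain the footprint gel, with the same flanking markers and a photograph of every cut. Crush the slice and elute for one to two hours at 37 °C with shaking, accepting slightly lower recovery.
6. Replace the second gel with beads if adapter dimers are low. Otherwise, use automated size selection or barcode early and cut one pooled lane.

Before the students arrive, compare old and new methods on one powder, in duplicate. Also have two current operators process that powder: if their ratios agree, harvest is the culprit, and if not, look at thawing, digestion and cutting. The cut's lower edge could matter because short footprints (about 21 to 25 nt) can be enriched near starts in land plants. That varies between labs and may not hold in Chlamydomonas, so check whether the operator gap shrinks when you compare the same read lengths.

Freeze plenty of that powder as a training sample and batch control, and have each person process both light and dark samples so that operator never tracks with treatment.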